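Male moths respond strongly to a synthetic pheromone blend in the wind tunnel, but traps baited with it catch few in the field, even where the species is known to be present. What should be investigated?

I'd look first at the lure's release rate and what it actually emits. A wind tunnel puts primed males in a steady plume at short range, so it can flatter a lure that competes poorly with wild females. Roughly in order, I'd investigate these:

1. The dose may be wrong. Too little has no reach, and too much stops males short of the trap. Try tenfold steps, such as 10, 100 and 1,000 micrograms per rubber septum.

2. The blend may be incomplete or contaminated. Compare lure emissions with those of females, using GC-EAD to find missing minor components, and check isomeric purity, since traces of the wrong isomer can inhibit attraction.

3. The lure may degrade outdoors, especially if it contains aldehydes or conjugated dienes. Test field-aged lures in the tunnel, and add an antioxidant and UV stabilizer if they fade.

4. Males may arrive without being caught. Compare sticky delta, funnel and water traps at two or three heights within the host vegetation. If your traps are green or gray, include a white version, since some night fliers, such as corn earworm, seem to find a trap more easily when it is bright against the foliage.

5. The timing may be off. Confirm with a light trap that adults are flying, and check for cold or windy nights and nearby mating disruption.

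6. Wild males may differ from your colony. Test locally collected males in the tunnel, scoring source contact rather than just upwind flight.

The quickest way to separate these is to compare the synthetic lure, two or three caged virgin females and a blank in identical traps. Use about five blocks, with traps at least 20 m apart and rotated at each check. If females catch well and the lure doesn't, work on the chemistry and dose. If both fail while the females are calling, look at the trap, placement and timing.

Film a few traps under infrared during the calling period, too, to see whether males never come, turn away or enter and escape. If everything checks out, try adding host plant volatiles, and monitor with light traps meanwhile.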